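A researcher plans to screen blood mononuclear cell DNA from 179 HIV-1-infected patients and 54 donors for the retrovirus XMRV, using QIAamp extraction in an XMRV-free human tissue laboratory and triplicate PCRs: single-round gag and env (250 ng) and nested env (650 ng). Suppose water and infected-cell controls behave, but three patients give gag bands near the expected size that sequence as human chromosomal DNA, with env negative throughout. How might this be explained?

Let's start with what is in the tube. At roughly 6.5 pg per cell, 250 ng represents about 40,000 cells' worth of human DNA. With so much background and no true target, primers can occasionally anneal to partial matches. Once copied, that product carries perfect primer sites and amplifies efficiently. It can land near the expected size by chance, and water controls cannot reveal this because they contain no human DNA. Sequence variants, sample differences or chance early priming could explain why only three people show it.

Could we be seeing mouse DNA contamination? Traces can arrive in reagents or extraction columns even in a clean laboratory, and mouse DNA carries XMRV-like proviruses. But that would give us murine leukaemia virus-like sequence, and we have human sequence, so it doesn't explain these bands.

Could we be missing a real infection underneath? Nested env samples roughly 100,000 cells per reaction, in triplicate, and should be the more sensitive assay. It is negative throughout, with working positive controls. An integration junction would also contain viral sequence beyond the primers. Nor does the restriction to patients mean much, since the same rate would give only about one band among 54 donors.

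We therefore explain these bands as off-target amplification of human DNA by the gag primers. Aligning the primers to the sequenced loci should show partial matches, particularly at their 3′ ends. We score all three patients as negative and report no XMRV detected in either group, within the assays' detection limits.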